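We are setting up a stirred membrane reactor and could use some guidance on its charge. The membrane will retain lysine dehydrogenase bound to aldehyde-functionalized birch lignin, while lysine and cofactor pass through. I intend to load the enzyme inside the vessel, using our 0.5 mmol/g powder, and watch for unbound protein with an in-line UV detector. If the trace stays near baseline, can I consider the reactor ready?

Replace that powder with lignin at about 1.5 mmol/g aldehyde. On lignin, this dehydrogenase gives around thirtyfold more activity with dense aldehydes than with sparse ones. Both take up nearly all the protein, so your UV trace would look equally good for either.

Coat the dense powder with polyethyleneimine, reduce with borohydride and wash, which doubles or triples the eventual activity. Load the enzyme in 10 mM phosphate, pH 8, for 1 h at 25 °C. Then measure NADH production by a washed sample, and set the reactor's feed rate from that activity.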